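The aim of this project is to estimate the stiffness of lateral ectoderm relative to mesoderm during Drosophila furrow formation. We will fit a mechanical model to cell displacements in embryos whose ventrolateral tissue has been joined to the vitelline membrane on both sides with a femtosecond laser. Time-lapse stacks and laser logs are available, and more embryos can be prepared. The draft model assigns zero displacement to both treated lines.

A fit that holds both lines still in every frame could mistake detachment for tissue deformation and bias the stiffness ratio. Whether that boundary condition is valid depends chiefly on focal depth. Lines made at the epithelium–membrane interface last through invagination, whereas those made 2–5 μm beneath the tissue surface resist and then slip free.

1. We will retrieve each line's depth from the logs and flag deep or undocumented placements.
2. We will draw a kymograph across every line for the entire invagination. Opening frames cannot validate a boundary, because even free lateral tissue hardly moves then.
3. We will define release time, separately for each side, as the onset of resumed ventral movement. No established curve converts depth into holding time, and well-placed lines can tear, so this time must be observed.
4. We will impose zero displacement only before release, then free that boundary or stop the fit.
5. Replacement embryos will be treated as close to the membrane as possible, with the focus adjusted along the curvature.

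Only then will we estimate relative stiffness.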